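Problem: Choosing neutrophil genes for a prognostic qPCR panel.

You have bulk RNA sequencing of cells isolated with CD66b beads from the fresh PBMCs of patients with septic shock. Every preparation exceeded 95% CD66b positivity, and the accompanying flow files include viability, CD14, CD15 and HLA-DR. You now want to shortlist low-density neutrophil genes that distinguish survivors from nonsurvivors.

The beads were applied to sepsis PBMCs, where they can collect CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high granulocytes. Both count toward your 95%, so an apparent prognostic neutrophil gene could be monocytic.

Before ranking genes, do the following.

1. Reopen the flow files and plot CD66b against CD14 on live singlets, with a scatter gate that includes monocytes. Record each patient's CD66b-high CD14⁻ and CD66b-low CD14⁺ fractions.
2. Estimate the monocytic RNA share as fr/(fr + 1 − f), where f is the monocytic cell fraction and r is RNA yield per cell relative to granulocytes. Assuming a fivefold yield, a tenth of the cells supplies over a third of the RNA.
3. Check whether VCAN, CSF1R and your candidates rise with f, then repeat the survival comparison with f as a covariate.
4. Confirm shortlisted genes in sorted CD66b-high CD14⁻ cells before assigning them to neutrophils.

How often this mixture matters is poorly established, so let your own plots decide. Meanwhile, describe the candidates as genes of CD66b⁺ cells enriched from PBMCs.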